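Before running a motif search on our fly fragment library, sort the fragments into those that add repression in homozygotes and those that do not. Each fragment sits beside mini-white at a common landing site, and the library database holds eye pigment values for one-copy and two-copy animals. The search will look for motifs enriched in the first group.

The usual sorting treats doubled pigment as negative, but mini-white alone can rise much further at some sites, so real silencers can end up in your background set.

1. Assay the empty reporter at the library's site alongside the fragments, matching age and sex, to establish the actual rise.
2. Divide each fragment's heterozygote/homozygote ratio by the empty reporter's to cancel that baseline, propagating all four errors.
3. Label scores clearly above 1 as pairing-sensitive silencing and those near 1 as negative at this site. Omit uncertain fragments, because wrong labels blur enrichment.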